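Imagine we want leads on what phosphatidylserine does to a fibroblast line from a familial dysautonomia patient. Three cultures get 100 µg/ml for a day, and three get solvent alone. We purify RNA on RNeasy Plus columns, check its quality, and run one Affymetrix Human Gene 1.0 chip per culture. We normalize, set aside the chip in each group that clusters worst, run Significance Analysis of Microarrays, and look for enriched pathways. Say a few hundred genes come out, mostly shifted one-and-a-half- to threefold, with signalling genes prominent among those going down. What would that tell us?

The obvious reading is that a day of phosphatidylserine modestly shifts the expression of a few hundred genes in this line, and turns down some involved in signalling.

With only two chips left per group, we might wonder whether the measurement or analysis produced the list. For that, chip noise would have to rival the shifts we see. For reasonably expressed genes, these arrays typically repeat to roughly 10 to 15%, so changes of 50 to 200% are several times larger. Across more than twenty thousand genes, some will cross that gap by chance, especially faint ones, but random error is unlikely to supply most of the list or concentrate it in related pathways. Dropping the worst chips does make the replicates look tighter than they are, and two against two gives the analysis very few permutations, so we shouldn't take its false discovery rate literally. That chiefly affects our confidence in individual genes near the cutoff, and matters much less for the larger shifts we would choose to pursue. Both groups also had the same solvent and RNA preparation.

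Since we wanted leads, the obvious reading holds. We have a reasonable set of candidate phosphatidylserine-responsive genes in this patient line, with reduced expression of signalling genes as a theme to follow. We would take the strongest, well-expressed members of those pathways forward to qPCR in fresh cultures.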